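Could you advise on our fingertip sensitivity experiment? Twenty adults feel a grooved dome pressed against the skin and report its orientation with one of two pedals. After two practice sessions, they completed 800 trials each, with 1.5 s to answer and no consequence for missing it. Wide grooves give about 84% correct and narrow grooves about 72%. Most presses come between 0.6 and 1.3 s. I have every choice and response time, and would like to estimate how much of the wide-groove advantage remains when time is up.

Expect little of it to remain. Practised people can lower their evidence requirement as a known limit nears, even when missing it is free. Both curves should then peak early and descend to roughly 50%, with wide grooves losing more. A fixed-bound diffusion model cut off at 1.5 s instead predicts a plateau, which can be some 20 points too high.

That expectation comes from visual motion tasks, and not every lab finds it, so use this plan to check it for touch.

1. Tally missed trials by person and groove width. They should be very rare. If they are common, do not assume a chance endpoint.

2. Model each person's single-trial accuracy at each width against response time (RT): logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Require b1 ≥ 0 to accommodate premature presses. Try a grid of breakpoints a and keep the one minimizing squared error.

3. Read each curve at 1.5 s, then calculate group confidence intervals for both widths and their difference. This is the step that answers your question. A slowest-trials bin would let earlier, better responses inflate the estimates.

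4. See whether a steep drop, near-chance endpoints and scarce misses coincide. Trial-to-trial variation in drift, the rate of evidence accumulation, also lowers late accuracy, but enough to approach chance would leave too many trials unanswered.

5. Fit a fixed-bound model and one adding the same rising urgency signal to both accumulators, which amounts to collapsing bounds. Give both drift variability. Estimate the signal's offset and shape, since people need not time it optimally.

6. Judge the models on predicted misses and late accuracy as well as BIC. The few late presses barely move the likelihood.

Finally, the endpoint is partly extrapolated and assumes gradual change. Inspect the RT tail for a last-moment spike, and repeat the regression on fixed-bound simulations. If those also reach chance, your endpoint cannot establish urgency.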